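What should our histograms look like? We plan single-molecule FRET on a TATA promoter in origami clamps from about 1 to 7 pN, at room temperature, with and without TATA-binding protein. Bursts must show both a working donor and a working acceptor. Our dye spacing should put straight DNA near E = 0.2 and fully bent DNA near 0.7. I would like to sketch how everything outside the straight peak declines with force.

Donor-only molecules often crowd the low end, but your burst criterion deals with those.

Your sketch assumes that all new signal comes from the protein acting on its target, although you are also introducing it to a large frame. An effect that requires that pairing is invisible in the frame alone and need not fade when the reaction does.

Here, expect one peak without protein. With protein, expect a bent peak that tends to shrink under tension, and probably some density at 0.4–0.5 that stays. That is an empirical feature of these origami measurements, it survives your burst selection, and nobody knows its cause. Your curve would therefore level off too high, suggesting a half-bent complex that resists force.

Before interpreting it, put the same labelled promoter, as a plain duplex, through both measurements at the same concentrations. Also cut the spring strand of one clamp, and try another sequence and protein combination. If the middle density is absent from the duplex and constant across the origami samples, even the slack one, model it as background with a third Gaussian of fixed area. If it appears on the duplex or changes systematically with force, investigate it instead. For constant background, the curve to sketch is A_bent/(A_bent + A_unbent), with the middle area left out entirely.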